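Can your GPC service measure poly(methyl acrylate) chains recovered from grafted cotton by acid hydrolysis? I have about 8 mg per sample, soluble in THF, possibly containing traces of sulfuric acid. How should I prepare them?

Poly(methyl acrylate) suits THF GPC, and 8 mg is enough, but remove the acid first because it can damage the system.

Dissolve each sample in about 2 mL dichloromethane, wash with water until the washings are neutral, dry over sodium sulfate, filter and evaporate. At this scale, that loses less than reprecipitation. Submit it vacuum-dried with its mass, or dissolve overnight in HPLC-grade THF at about 2 mg/mL and pass through a 0.45 µm PTFE filter. Avoid sonication, which breaks long chains.

When booking, confirm the preferred format and column range, and expect molar masses relative to polystyrene or PMMA standards. Also check one sample by FTIR, since hydrolysis can convert esters to acid groups that stick to columns. If those are present, remethylate before analysis.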